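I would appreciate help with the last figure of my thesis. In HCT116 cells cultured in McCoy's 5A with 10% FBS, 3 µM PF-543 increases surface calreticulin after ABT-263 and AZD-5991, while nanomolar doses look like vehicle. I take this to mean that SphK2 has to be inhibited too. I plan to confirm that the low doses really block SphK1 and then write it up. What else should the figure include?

Build the figure around a titration in delipidated serum. Your FBS delivers sphingosine-1-phosphate (S1P), which can activate receptors and enter cells however completely you block SphK1. Your enzyme check could thus succeed while your conclusion about SphK2 is wrong.

Give the cells 24 hours in complete medium, rinse, and switch to 5% delipidated FBS. Keep a companion plate in 5% ordinary FBS. On both, run PF-543 from low nanomolar to 5 µM, with and without mimetics, for 20–24 hours. Lipid removal may sensitize cells, so begin near 0.25 µM ABT-263 and 0.125 µM AZD-5991 and adjust until each plate responds submaximally.

For each plate, divide calreticulin with mimetics plus inhibitor by calreticulin with mimetics alone. A reproducible rise at 100 nM in delipidated serum, even a modest one, argues that SphK1 inhibition suffices there. SphK2 or an off-target action becomes likelier if you still need micromolar drug despite confirmed SphK1 blockade.

S1P has not been proven responsible, and delipidation removes other lipids too. Add it back on albumin, at the level measured in your ordinary medium, and see whether the rise disappears.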